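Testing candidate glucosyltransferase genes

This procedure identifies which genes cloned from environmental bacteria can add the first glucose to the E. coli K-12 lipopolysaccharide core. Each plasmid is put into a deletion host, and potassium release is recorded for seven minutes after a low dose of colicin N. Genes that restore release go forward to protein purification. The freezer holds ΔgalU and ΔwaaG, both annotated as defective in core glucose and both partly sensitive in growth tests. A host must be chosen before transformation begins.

Use ΔwaaG as the host, and validate it by efflux first.

1. Exclude ΔgalU. It retains the transferase, and its precursor block is leaky, so even inactive clones would respond almost like wild type.
2. Record empty-vector ΔwaaG with and without colicin in three independent runs. Require matching traces, because growth tests can make a mutant seem more or less responsive than it is here.
3. Include ΔwaaF and the parent, because they mark no response and full response.
4. Advance clones whose drift-corrected initial slopes reproducibly exceed the empty-vector slope, since that indicates restored receptor.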